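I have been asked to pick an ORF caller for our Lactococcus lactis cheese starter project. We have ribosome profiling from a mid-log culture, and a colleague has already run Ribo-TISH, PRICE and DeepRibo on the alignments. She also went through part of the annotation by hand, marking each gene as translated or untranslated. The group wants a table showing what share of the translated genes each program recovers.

Before counting anything, I need to define "recovered", because that choice could decide the ranking. My first instinct is to join the tables on stop coordinate. But on bacterial data, Ribo-TISH and PRICE often call short pieces inside genes, and an in-frame piece ends at its gene's stop. The last 20 codons of a 400-codon gene would earn full credit. Accepting any overlap has the same flaw and can inflate sensitivity roughly tenfold.

So I will require a single prediction on the same strand to cover at least 70% of the gene, with the gene also covering at least 70% of that prediction.

First, I will export coding-region coordinates and run this for each caller:

`bedtools intersect -u -s -f 0.7 -r -a translated.bed -b calls.bed | wc -l`

The `-f` option excludes fragments, `-r` excludes overlong calls, `-s` enforces strand, and `-u` counts each gene once. Dividing by the number of translated genes gives sensitivity.

Second, I will rerun with `-f 0.01` and `-f 0.9` and put all three values in the table. If they are close, the predicted lengths are about right. If they fall steeply, I will open the genes that pass only at 1% in a genome browser and look for nested fragments or overlapping neighbors.

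Third, since we care about the encoded proteins, I will check that the qualifying prediction also shares the gene's stop. Overlap cannot tell me the frame.

Fourth, I will apply the same rule to her untranslated genes and report the unmatched fraction as specificity. Otherwise, a program could win by calling everything. Predictions outside her labeled genes stay unscored, since I don't know their status.

The 70% column will be the headline because it tolerates moderately different starts. That cutoff is only a convention, and passing it doesn't confirm an exact start site.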